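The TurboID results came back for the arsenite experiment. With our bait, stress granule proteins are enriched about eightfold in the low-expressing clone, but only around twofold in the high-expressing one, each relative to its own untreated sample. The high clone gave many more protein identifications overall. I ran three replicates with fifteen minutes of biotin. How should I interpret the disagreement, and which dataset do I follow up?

I'd follow up the low-expressing clone. The likeliest explanation is that excess bait in the high clone stays diffuse and labels bystanders, giving more identifications but a smaller fold change. Overexpression may also seed granules without arsenite, raising the baseline. Both datasets point the same way, so the disagreement is probably one of contrast.

To distinguish these, stain both clones for bait, G3BP1 and biotin, with and without arsenite. Diffuse labeling supports excess bait, while granules in untreated cells indicate a raised baseline. Blot against the endogenous protein too, to confirm that the low clone is nearer its normal level.

Before trusting the eightfold figure, check whether granule proteins were actually measured in the low clone's untreated samples, since imputed values can inflate ratios. Compare the clones using proteins quantified in both. Also blot the bead flow-through with streptavidin, because saturated beads could compress the high clone's ratios.

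Prioritize hits consistent across all three replicates at 5% FDR, especially those that also rise in the high clone. Validate five to ten by endogenous staining, and confirm them in a second low clone or an inducible pool to exclude a clonal quirk. Fifteen minutes of biotin is reasonable, so keep it, and add an expression-matched cytoplasmic TurboID control with and without arsenite if you lack one.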